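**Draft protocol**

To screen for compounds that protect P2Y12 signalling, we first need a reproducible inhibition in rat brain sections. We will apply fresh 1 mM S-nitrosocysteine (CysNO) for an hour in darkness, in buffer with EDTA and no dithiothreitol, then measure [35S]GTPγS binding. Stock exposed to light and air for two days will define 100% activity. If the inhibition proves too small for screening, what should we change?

**Comments**

Premature loss of donor is the usual suspect, but darkness, EDTA and a reductant-free buffer already guard against it.

I would look at the top of your scale, which is set by a treated sample. When a reference shares the treatment's effect, the usable range contracts. Fly anatomists face this with inactivated tetanus toxin, a control that can nudge nerve branching the same way as active toxin, possibly through residual activity.

Your 100% will be close to the floor. CysNO aged that way almost abolishes receptor-stimulated binding, probably through decomposition products, whereas fresh donor is selective enough to enhance muscarinic responses. You could discard a workable screen. Make these changes first:

1. Define 100% as agonist minus basal binding in untreated sections, and include pH-matched vehicle.
2. Test aged stock separately on several receptors, including adenosine A1, which fresh donor largely spares. General suppression rules it out as a control.
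3. Add 1 mM reduced glutathione during labelling, which should reverse specific inhibition.
4. Confirm the inhibition with fresh S-nitrosoglutathione before screening.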